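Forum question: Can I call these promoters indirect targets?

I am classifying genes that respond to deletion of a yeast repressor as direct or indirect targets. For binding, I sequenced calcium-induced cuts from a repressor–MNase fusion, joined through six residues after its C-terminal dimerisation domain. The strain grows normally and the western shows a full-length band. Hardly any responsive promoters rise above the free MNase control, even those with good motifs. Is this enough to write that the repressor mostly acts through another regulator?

Best answer: Not yet, because your nuclease may be unable to reach DNA. The dimerisation domain could hold it away, and neither growth nor a western tests that. Rebuild with the standard linker of about 33 residues, including triple FLAG, and consider an N-terminal fusion too. Short linkers can eliminate cleavage and do not dependably improve resolution. This explanation is unproven, so compare both lengths for calcium-dependent cutting against free MNase, on a gel and at known sites. Classify targets only with a fusion that demonstrably cuts.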